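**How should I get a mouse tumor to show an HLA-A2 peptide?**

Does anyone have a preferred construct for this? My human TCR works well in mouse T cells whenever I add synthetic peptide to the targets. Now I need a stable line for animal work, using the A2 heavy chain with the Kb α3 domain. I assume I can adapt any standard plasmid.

Be careful which one you copy. On that hybrid, a peptide–β2m–heavy chain fusion containing mouse β2m can produce no T-cell response whatsoever, whether you choose Y84A or the usual disulfide trap. Attaching the peptide does not ensure recognition.

Your best bet is to use human β2m despite the mouse host, leave tyrosine 84 alone and add H74L. The evidence is limited and does not reveal which of those choices fixes the problem. Before injecting mice, check your line against pulsed targets and the same fusion carrying an unrelated peptide.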